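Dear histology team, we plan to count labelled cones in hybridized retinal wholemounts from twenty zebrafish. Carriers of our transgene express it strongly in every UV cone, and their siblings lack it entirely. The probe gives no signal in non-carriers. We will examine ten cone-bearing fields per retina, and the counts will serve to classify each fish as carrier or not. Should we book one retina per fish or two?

Stray probe binding is the usual fear, but the blank result in non-carriers answers it.

A subtler issue is that you are counting surface structures after a treatment meant to improve access, and such treatments can erase their own targets. EDTA can make bacteria invisible to a wall-binding probe, possibly by peeling away its binding sites. Hybridization probably costs retinas some cones, which is why density maps are better taken from an unhybridized eye.

Your retinas may well lose cells too. To change a classification, however, the signal would have to vanish from all ten fields that still contain cones. A thinned carrier retina still has labelled cells, and a non-carrier has none.

Book one retina per fish, twenty in all, for standard wholemount hybridization, and classify each directly from its label.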